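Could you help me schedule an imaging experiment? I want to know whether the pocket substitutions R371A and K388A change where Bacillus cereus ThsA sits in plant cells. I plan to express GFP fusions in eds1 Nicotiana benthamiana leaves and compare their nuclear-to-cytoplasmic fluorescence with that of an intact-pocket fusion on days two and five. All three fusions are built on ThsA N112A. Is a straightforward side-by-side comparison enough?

Yes, it is. Pocket substitutions cause trouble in these leaves when they sit in a ThsA that can cleave NAD+. In that setting, R371A and K388A deplete more NAD+ than unstimulated wild type, and R371A kills tissue in about five days, which would ruin a late imaging session.

Every one of your fusions carries N112A, which makes the enzyme catalytically dead. Whether an altered pocket loosens a restraint on the enzyme or lets a plant compound stimulate it, the extra NAD+ loss requires a working active site. Your proteins lack one, so the ordinary design applies.

Infiltrate the three constructs at equal density into separate patches of the same leaves, rotating positions between plants. On days two and five, image epidermal cells using the same confocal settings for all constructs. Subtract background, calculate the nuclear-to-cytoplasmic ratio for each cell and average by construct within each plant. Then report each mutant's difference from the intact-pocket fusion on each day, using plants as your replicates.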